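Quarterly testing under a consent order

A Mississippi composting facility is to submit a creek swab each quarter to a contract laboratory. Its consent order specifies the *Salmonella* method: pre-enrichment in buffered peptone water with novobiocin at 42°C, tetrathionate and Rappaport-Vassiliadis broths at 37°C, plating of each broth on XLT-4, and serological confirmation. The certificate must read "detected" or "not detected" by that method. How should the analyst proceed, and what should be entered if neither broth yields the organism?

A culture result is produced by a chain of growth steps, and "not detected" means that no confirmed colony emerged at the end of that chain. For southeastern US creek swabs taken through this one, both broths miss some *Salmonella* that grows when the pre-enrichment is plated directly. The loss can reach a fifth of positives or more, so a survey of prevalence or seasonality needs that additional plate.

Here, however, the consent order fixes the method, and the certificate states only what that method found. The broths supply exactly that result. The analyst therefore works as usual at biosafety level 2, following the order's own text for volumes and times. A typical sequence runs as follows.

1. Place the swab in 100 mL of buffered peptone water containing 40 mg/L novobiocin, and shake it at 42°C for 20–24 hours.
2. Pipette 1 mL of the culture into 10 mL of tetrathionate broth, and 0.1 mL into 10 mL of Rappaport-Vassiliadis broth.
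3. Hold both tubes at 37°C for 20–24 hours.
4. Streak each onto XLT-4 agar, and incubate the plates at 37°C for 24–48 hours.
5. Purify any suspect colonies, and test them for agglutination with *Salmonella* antiserum. Resolve doubtful reactions as the order directs.
6. Enter "detected" if either broth yields a confirmed isolate, and cite the method on the certificate.

Citing the method tells the regulator how the result was obtained, and following it exactly means that every quarter's certificate rests on the same procedure. No further culture is needed for this purpose. If neither broth yields a confirmed isolate, enter "not detected" by the specified method and issue the certificate.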